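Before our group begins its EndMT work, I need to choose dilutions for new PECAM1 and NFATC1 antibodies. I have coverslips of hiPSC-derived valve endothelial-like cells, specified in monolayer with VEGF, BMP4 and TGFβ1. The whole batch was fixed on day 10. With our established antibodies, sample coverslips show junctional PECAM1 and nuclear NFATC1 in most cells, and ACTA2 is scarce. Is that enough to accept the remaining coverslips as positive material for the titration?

Yes, go ahead. Cells made this way can drift toward a mesenchymal state when kept growing, as EndMT controls are. Yours were fixed on day 10, so that day's staining describes exactly the material you will use.

Run a twofold dilution series of each antibody, include a no-primary control, and image at constant settings. Choose the dilution giving the clearest correctly localized signal over background.

Reports of stability in living cultures are mixed, so when the later assays begin, check their uninduced wells at the endpoint. These coverslips need no further qualification.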